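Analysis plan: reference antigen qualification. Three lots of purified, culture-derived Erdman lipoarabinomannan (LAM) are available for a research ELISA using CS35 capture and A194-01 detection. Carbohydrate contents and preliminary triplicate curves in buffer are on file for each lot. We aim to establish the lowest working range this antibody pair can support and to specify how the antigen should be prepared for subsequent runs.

The primary comparison will be deacylated versus native LAM within each lot. Titrating native material alone would understate the pair's capability, probably because succinate and other esters obstruct many terminal epitopes.

Half of each sample will receive 0.25 N NaOH at 37 °C, provisionally for two hours, followed by equimolar acid and desalting. The other half will undergo identical processing with previously neutralized base. Concentrations will be assigned from recovered carbohydrate. Twofold series will begin at 12.5 ng/mL and be extended until both baseline and plateau are defined.

The endpoint, from four-parameter logistic fits, will be EC50(native)/EC50(deacylated). We anticipate saturation at nearly an order of magnitude less antigen. Because that does not establish a detection limit, we will separately interpolate the concentration at the blank mean plus three standard deviations. An absent shift will prompt a recovery check and, material permitting, proton NMR for residual succinate near 2.4–2.6 ppm.

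Directly coated plates will not be used to judge treatment, since losing the anchor's lipids impairs adsorption, which antibody capture bypasses. Conclusions will apply only to this pair in buffer.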